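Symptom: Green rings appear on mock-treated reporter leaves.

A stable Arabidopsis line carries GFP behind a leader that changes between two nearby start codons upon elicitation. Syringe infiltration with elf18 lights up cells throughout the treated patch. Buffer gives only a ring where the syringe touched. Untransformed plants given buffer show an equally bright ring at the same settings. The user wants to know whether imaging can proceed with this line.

Diagnosis: The ring is just as bright in plants that have no GFP gene. It is ordinary wound autofluorescence from cells damaged by the syringe.

A two-start cassette can produce true resting signal when ribosomes scan past the first start and translate the reporter from the second. That calls for a strong context at the first start together with about 15 nucleotides of spacer, in addition to the frameshift. However, such signal requires the transgene and should also appear in undamaged cells. Ribosomes cannot be making GFP in an untransformed leaf, so rebuilding the junction would leave this ring unchanged.

Action: Keep the line and continue imaging. Press more gently during infiltration, mark the contact point and choose fields of intact tissue away from it. Apply the same exclusion rule to every treatment. Hold exposure and gain constant, and subtract the background of identically treated untransformed leaves. If you later need to claim that resting protein is undetectable, support the images with an immunoblot, as you would for any fluorescent reporter.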